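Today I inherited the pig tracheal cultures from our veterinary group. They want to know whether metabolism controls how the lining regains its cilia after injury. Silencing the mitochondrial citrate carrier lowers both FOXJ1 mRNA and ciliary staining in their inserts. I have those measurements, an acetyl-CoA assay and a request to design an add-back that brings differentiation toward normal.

I should restore citrate itself, expressing SLC13A5 to admit it if these cells lack that transporter. I will compare transporter alone with transporter plus citrate, verify uptake, and look for a partial return of FOXJ1 and cilia.

Supplying acetate through ACSS2 could give me a reassuring acetyl-CoA reading while differentiation deteriorates, as happens in human airway cells short of citrate export. A whole-cell total cannot show that the supply reaches lineage genes. I do not know whether pig cells behave alike, so I will test that substitution separately, allowing for harm.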